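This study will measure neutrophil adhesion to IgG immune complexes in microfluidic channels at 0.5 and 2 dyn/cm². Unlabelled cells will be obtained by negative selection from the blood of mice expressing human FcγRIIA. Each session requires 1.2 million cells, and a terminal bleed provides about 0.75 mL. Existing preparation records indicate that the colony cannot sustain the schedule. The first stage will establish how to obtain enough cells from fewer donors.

The conventional first choice would be to wash untreated blood at low speed, perhaps after AMD3100 mobilization. Neither measure addresses platelets already bound to neutrophils, which probably cause those cells to be discarded during selection. Mobilization also shifts the population sampled. We will therefore evaluate platelet depletion before bleeding, unless baseline staining shows that aggregates are rare. A two- to threefold gain is possible but weakly supported, and may vary with kit and anticoagulant.

**Treatment.** Following ethical approval, donors will receive anti-GPIbα or isotype antibody intravenously at a provisional 2 µg/g, 18 hours before collection. This strain will be monitored closely, because some antiplatelet antibodies cause shock or thrombosis in it. Handling will be gentle to limit bleeding. Successful depletion is defined as a reduction above 90% in platelets counted by CD41.

**Collection.** Terminal blood will be drawn into anticoagulant. Its volume and neutrophil content will be recorded before selection.

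**Outcomes.** The primary outcome is recovery, defined as purified neutrophils divided by starting neutrophils, because it separates reduced loss from increased circulating numbers. Yield is defined as purified neutrophils divided by blood volume. The CD41-positive share of Ly6G-positive events will be measured on both sides of selection.

**Decision.** Groups will be compared for purity, viability, CD62L, CD11b and adhesion to the study coating. Depletion will be adopted if recovery is higher with no sign of activation. Donors per session will equal 1.2 million ÷ (measured yield per mL × 0.75 mL), rounded up.

**Interpretation of adhesion.** Healthy mouse neutrophils can require platelets to adhere to immune complexes at 2 dyn/cm². Weak binding will not be attributed to the isolation until we have examined the lower shear and channels pre-perfused with platelets. These will come from separate, undepleted human FcγRIIA donors, since ordinary mouse platelets have no Fcγ receptors.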